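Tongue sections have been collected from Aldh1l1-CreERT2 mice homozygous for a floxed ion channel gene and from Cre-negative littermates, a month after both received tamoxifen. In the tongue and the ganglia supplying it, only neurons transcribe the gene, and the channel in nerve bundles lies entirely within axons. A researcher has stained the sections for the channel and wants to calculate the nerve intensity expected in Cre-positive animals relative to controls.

Nerve staining is the sum of contributions from different cells, and deletion directly removes only the protein made by cells that recombine. Aldh1l1-CreERT2 can reach tongue Schwann cells, so a decrease is expected when those cells make the target.

Set the control signal to 1 and call the Schwann cell share f. If a fraction r of those cells loses both alleles, the share no longer replenished is f × r. With half-life h, a fraction 2^(−t/h) of that protein survives after time t. Subtracting what has decayed gives:

Remaining signal = 1 − f × r × (1 − 2^(−t/h)).

Here the channel is made by neurons and confined to axons, so f = 0. The expression equals 1 whatever the Schwann cell recombination rate or waiting time. The ordinary prediction of unchanged staining is correct.

Proceed with routine quantification. Outline axons with an independent neuronal marker, measure channel intensity at fixed imaging settings, subtract background and average within each mouse. The expected ratio of Cre-positive to Cre-negative means is about 1.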